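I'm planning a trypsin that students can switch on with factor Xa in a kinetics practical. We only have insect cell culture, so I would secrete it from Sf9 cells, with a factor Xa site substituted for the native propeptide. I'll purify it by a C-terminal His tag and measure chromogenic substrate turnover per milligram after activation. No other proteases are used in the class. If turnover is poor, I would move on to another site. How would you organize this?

The usual approach is to swap in a site and judge it by the resulting activity, but that also measures folding, purity and access to the site. For trypsin secreted from human HEK293T cells with a prostate-specific antigen site, dropping the acidic propeptide sharply lowers activity, for unknown reasons. With insect cells and factor Xa, this is a risk to check.

Make your lead construct signal peptide, complete native propeptide, factor Xa site and mature trypsin, with the cut falling just before the mature isoleucine. Build your original design beside it with the identical tag.

Blot the media to compare secretion. Then sample equal amounts of purified protein over 24 hours, with and without factor Xa, for cleavage and Vmax. Include factor Xa alone, since it may turn over your substrate. Enterokinase can still activate a zymogen that keeps the propeptide, but your class won't be using it.

If both designs fail, try factor Xa on a free peptide carrying the site before abandoning it. If they match, either will serve. Otherwise, give the students the one with more activity above background.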